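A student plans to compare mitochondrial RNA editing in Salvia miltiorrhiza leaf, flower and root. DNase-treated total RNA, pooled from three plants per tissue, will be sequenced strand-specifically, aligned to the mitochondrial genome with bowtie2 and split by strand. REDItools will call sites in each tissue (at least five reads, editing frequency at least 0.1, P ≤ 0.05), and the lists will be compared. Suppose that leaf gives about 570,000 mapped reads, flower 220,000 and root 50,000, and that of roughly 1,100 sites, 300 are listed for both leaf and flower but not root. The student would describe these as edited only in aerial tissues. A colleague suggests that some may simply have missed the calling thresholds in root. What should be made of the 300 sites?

A site can be missing from the root list because it is unedited there or because too few reads covered it, and comparing lists cannot separate these cases. The question is whether root coverage is low enough for the second to be common.

Root has about one eleventh of the mapped reads of leaf and under a quarter of those of flower. If reads are distributed similarly, a site covered by 40 reads in leaf would have about 15 in flower and only three or four in root. It would usually fail the five-read minimum in root even if fully edited. Mitochondrial transcripts vary widely in abundance, so many sites on weakly expressed genes could be in this range.

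Partly edited sites can be lost even above that minimum. With six reads at a site edited at 20%, there is about a one in four chance of seeing no edited read, and a single edited read is unlikely to pass the significance test. Both effects remove sites mainly from the shallowest library, producing exactly the pattern of presence in leaf and flower and absence from root.

The student should extract edited and unedited read counts at all 300 positions in root, whether or not they were called. Poorly covered positions should be marked as undetermined, and editing fractions compared directly where there are a few dozen reads or more. Subsampling leaf and flower to 50,000 reads would show roughly how many sites disappear through depth alone. Remaining candidates need deeper sequencing or targeted RT-PCR from separate plants, since one pool per tissue gives no measure of biological variation.

The colleague is right. The 300 sites should be described as detected in leaf and flower but not called in root. Many are probably missed through low coverage, and none can be called specific to aerial tissues from these lists alone.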